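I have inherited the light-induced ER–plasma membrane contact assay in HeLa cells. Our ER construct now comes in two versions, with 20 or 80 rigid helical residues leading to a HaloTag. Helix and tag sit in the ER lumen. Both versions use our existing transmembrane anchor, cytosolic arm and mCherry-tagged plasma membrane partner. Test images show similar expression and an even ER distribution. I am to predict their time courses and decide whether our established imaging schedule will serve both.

Sixty extra helical residues amount to about 9 nm, at 0.15 nm each, so I should ask where that length goes. When a rigid spacer lengthens the bridge between the membranes, contacts assemble sooner, spread wider, disperse more slowly and leave more behind. That would call for a longer recovery period.

These helices are luminal, however. The bridge runs from the ER anchor through the cytosol to the plasma membrane, and every part of it is the same in both versions. Reach and estimated gap are unchanged. I will predict overlapping curves and use the established schedule for both.

My procedure is the ordinary one:

1. I will choose cells within the same brightness range for each tether half, because higher expression gives bigger contacts.
2. I will record a baseline and deliver our usual blue pulse at one fixed power. Recovery will be imaged with wavelengths that leave the photoswitch inactive, for long enough to see the trace flatten.
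3. I will apply a top-hat filter and Otsu threshold to the mCherry images, dropping intracellular spots that were present before the pulse. The HaloTag channel is unsuitable for this because ER structures can pass for puncta.
4. From each mask I will take contact area fraction, mean size and density.
5. I will fit the rise to A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and the fall to A(t) = P + (A_peak − P)exp(−k_off·t), with baseline A₀ and a freely fitted plateau P.
6. I will tabulate ln2/k for each phase and (P − A₀)/(A_peak − A₀) for the residual. As always, a cell gets another pulse only once it is back at baseline.

Neither version needs special timing, so I am booking equal microscope slots for them.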